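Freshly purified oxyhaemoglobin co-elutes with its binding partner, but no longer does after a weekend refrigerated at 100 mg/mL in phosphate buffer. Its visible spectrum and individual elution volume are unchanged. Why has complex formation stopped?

I'd first suspect oxidative damage to the haemoglobin. Your stock is about 1.5 mM tetramer, and millimolar oxyhaemoglobin without reductant can lose binding even overnight in the cold, probably because autoxidation releases superoxide and peroxide that attack surface residues. The spectrum reports on the haem and the elution volume on size, so both can stay normal. Not every partner will be sensitive, so consider other causes too.

- The partner may have aggregated, been clipped or oxidised. Check its own elution profile and run reducing and non-reducing gels, then replace it with a fresh aliquot.

- The mixture may differ. A large excess of free haemoglobin could dwarf the complex peak. Remeasure it and reproduce the original concentrations, pH and buffer, especially as phosphate competes with partners that bind the BPG site.

- The haemoglobin may have terminal clipping. Intact mass spectrometry should reveal this or oxidation. If clipped, prepare it again with 0.1 mM EDTA and protease inhibitors, removing them before binding.

Concentrated storage does favour tetramers, which matters for dimer binders such as haptoglobin, but oxyhaemoglobin re-equilibrates within seconds of dilution, so that alone wouldn't persist.

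The quickest test is to run fresh and stored haemoglobin against the same partner sample under the original conditions. If only the stored sample fails, replace it, since reductant may not reverse the damage. If both fail, replace the partner and running buffer. For future preparations, snap-freeze single-use aliquots on the day of purification and keep them at −80 °C. If concentrated stock must stand overnight, include fresh 1 mM β-mercaptoethanol, removing it before use if the partner depends on disulphides.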